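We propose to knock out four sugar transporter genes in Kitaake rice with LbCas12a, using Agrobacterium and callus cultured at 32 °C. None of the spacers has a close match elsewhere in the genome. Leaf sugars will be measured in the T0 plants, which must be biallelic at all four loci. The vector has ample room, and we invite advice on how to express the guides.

Off-target cutting is the customary objection, but your lack of close matches makes it a minor one. I would spend more thought on the fact that your enzyme can do a processing job for itself, which invites you to omit parts that do the same job. Parts that look redundant on paper can still affect how often a whole system succeeds.

Here the temptation is a compact array, left for Cas12a to cut into guides. In stable rice transformation, that can yield only a minority of fully biallelic lines, even with its own strong promoter and ribozymes at both ends. Most of your plants would then be unusable for the sugar assay.

For unknown reasons, near-complete editing comes from combining a dedicated Pol II cassette with ribozymes around every crRNA, and neither suffices alone. Clone four hammerhead-crRNA-HDV units, join them in tandem by Golden Gate assembly, and place them under a maize ubiquitin promoter. Give the nuclease a separate strong Pol II promoter. Because other labs report mixed results, check the construct in at least 30 independent lines, confirming genotypes by amplicon sequencing and counting those biallelic at every site.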